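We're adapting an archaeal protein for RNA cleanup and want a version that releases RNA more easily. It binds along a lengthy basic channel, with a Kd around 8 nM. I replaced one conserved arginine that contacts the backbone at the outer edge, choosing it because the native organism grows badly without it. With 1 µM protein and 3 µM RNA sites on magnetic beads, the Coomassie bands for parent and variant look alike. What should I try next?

Most people would discard this variant and mutate another residue. That could waste a useful protein, because your screen can give the same band for quite different affinities. The remaining contacts can hold the RNA however badly the organism grows.

First, work out what the screen can detect. The bound share of protein is [S − sqrt(S² − 4PR)]/(2P), where P and R are total protein and sites, and S = P + R + Kd. Moving from 8 to 80 nM only takes you from nearly 100% to 96%.

Second, run gel shifts with RNA well below 8 nM and protein spanning roughly 0.5 to 500 nM. Findings for edge mutations are sparse and inconsistent, so you need this direct check.

Third, measure the release rate, koff, by biolayer interferometry. Without rebinding, exp(−koff × t) gives the fraction still held after time t. Short washes can hide a doubling of a slow rate.

If release remains too slow, remove additional contacts or a more buried one, and confirm folding.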